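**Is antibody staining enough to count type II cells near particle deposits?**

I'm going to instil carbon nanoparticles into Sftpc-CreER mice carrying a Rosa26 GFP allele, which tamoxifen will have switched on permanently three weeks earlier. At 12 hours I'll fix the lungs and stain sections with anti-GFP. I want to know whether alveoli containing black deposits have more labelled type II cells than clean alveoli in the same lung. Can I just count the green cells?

**Best answer**

Yes, counting them is the right approach.

Anti-GFP staining can mislead after carbon nanoparticles when the GFP is supposed to report activation. Lungs from NF-κB reporter mice can look blank at 12 hours, although the same exposure makes type II cells induce chemokines in wild-type animals. In that kind of experiment, an unstained cell cannot be written off as a non-responder.

Your GFP was switched on for good by tamoxifen, weeks before any particles arrive. It tells you which lineage a cell belongs to, and the cell does not have to react to anything to carry it. Your question also concerns only identity and position, which is exactly what such a label shows.

Sample fields systematically across each lung, find the deposits in brightfield, and overlay the GFP and nuclear channels. Count nucleated GFP-positive cells per alveolar profile, using the same threshold throughout. Then average the deposit-bearing and clean alveoli separately for each mouse, and compare those paired values with the mouse as your unit of replication.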